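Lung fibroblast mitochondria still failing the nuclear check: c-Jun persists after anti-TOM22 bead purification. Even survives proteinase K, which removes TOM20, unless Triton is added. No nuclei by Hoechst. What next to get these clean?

Your mitochondria may well be clean already, so I'd change the nuclear marker before purifying further. In some cells c-Jun also resides in mitochondria, so extra cleanup loses material without removing the band. Protection from proteinase K until Triton is added suggests that the band is inside a membrane, and Hoechst argues against intact nuclei. That fits mitochondrial c-Jun, though an antibody cross-reacting with a mitochondrial protein would look the same. Small nuclear fragments are less likely.

Blot your existing fractions for histone H3 and lamin B1, alongside a dilution series of nuclear fraction to establish your detection limit. If both are essentially absent and a matrix marker such as HSP60 is enriched, accept the prep and move on. Don't substitute Jun-D, CREB or STAT3, which can also enter mitochondria.

If H3 or lamin B1 is clearly present, homogenize more gently, clear twice at 700 g for ten minutes before adding beads, and add a column wash. A brief DNase I treatment with magnesium helps release adhering chromatin. Keep Percoll as a last resort, since it costs yield.

If c-Jun itself matters, check whether the band disappears after JUN knockdown and appears with an antibody to another epitope. Then repeat the protease assay with hypotonic swelling, using TIM23 and HSP60 as controls, to see which compartment it occupies.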